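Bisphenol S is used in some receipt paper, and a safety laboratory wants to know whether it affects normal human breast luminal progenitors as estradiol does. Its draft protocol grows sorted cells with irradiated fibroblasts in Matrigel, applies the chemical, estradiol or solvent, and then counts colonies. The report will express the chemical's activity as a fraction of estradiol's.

Call the colonies per epithelial cell plated C for the chemical, E for estradiol and V for solvent. Relative activity is (C − V)/(E − V), which is only reliable when E clearly exceeds V.

Yet V records every stimulus in the well. Fibroblasts themselves enrich for progenitors, lifting V close to E, whereas E can be about twice V in their absence. With the denominator near zero, counting noise dominates.

It follows that exposure should happen without fibroblasts. Place 50,000 progenitors on each 50 µL gel, enough for them to maintain themselves. Using phenol red-free materials, culture for a week with pituitary extract, then expose for a week without it, taking 10 nM estradiol as the reference. Only the colony plates need feeders.

Validate the reference through combined PGR, GREB1, H19 and ESR1 measurements at 24 hours, possibly repeated after seven days. PGR typically increases, though static PGR and TFF1 are insufficient grounds for rejection. Experience with masking is limited and mixed between laboratories, so measure E − V with and without feeders at one epithelial density.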